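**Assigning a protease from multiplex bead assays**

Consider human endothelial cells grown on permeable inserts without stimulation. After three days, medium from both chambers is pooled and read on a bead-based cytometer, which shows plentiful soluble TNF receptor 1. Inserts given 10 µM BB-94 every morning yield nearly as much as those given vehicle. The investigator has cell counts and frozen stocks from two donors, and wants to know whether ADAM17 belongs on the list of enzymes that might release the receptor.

ADAM17 stays on the list until stable knockdown has tested it. Shedding that continues for days without a stimulus can depend on ADAM17 yet largely survive BB-94 or GM6001, even at high doses renewed daily. Reading the medium with beads does nothing to change this.

Begin with two or more independent lentiviral ADAM17 shRNAs, since siRNA may wear off before collection ends. Prepare untransduced, empty-vector and non-targeting controls. Start at one infectious unit per cell with magnet-assisted transduction, wait 48 hours, select for 48 hours in puromycin (about 1.2 µg/ml, set by kill curve), and allow 48 hours of recovery.

Establish the cells on inserts and condition fresh medium for 72 hours. Blot companion cultures for ADAM17 at both ends of that period, taking care over neighboring nonspecific bands. Convert bead readings to receptor released per cell, and calculate:

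Fractional reduction = 1 − (knockdown ÷ non-targeting control).

Use both donors and at least three biological replicates. Surface staining is no substitute, because release can fall without receptor building up on cells.

Alongside, overexpress TIMP-1, TIMP-2 and TIMP-3 individually against an empty adenovirus. Suppression by TIMP-3 alone supports ADAM17, although TIMP-3 has other targets. Titrate the virus and measure caspase-3 activity, since TIMP-3 can kill cells within the collection period.

If both shRNAs lower release, retain ADAM17 regardless of the drug result. This establishes dependence without proving direct cleavage. Reject a major role only when strong, verified depletion leaves release unchanged and the confidence interval excludes a meaningful fall. Weak depletion or conflicting shRNAs decide nothing.

Evidence for this drug failure is confined to one receptor and cell type, with drug activity unconfirmed and the cause unknown. Keep a BB-94 arm beside the knockdowns to see whether it occurs in your cultures.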